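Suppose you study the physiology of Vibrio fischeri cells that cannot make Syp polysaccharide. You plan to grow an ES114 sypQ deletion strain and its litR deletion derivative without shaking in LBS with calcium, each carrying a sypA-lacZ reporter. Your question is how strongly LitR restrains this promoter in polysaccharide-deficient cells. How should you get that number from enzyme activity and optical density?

Start with what produces the signal. The reaction rate equals activity per cell multiplied by the number of cells assayed. In an even suspension, that number is proportional to optical density times sample volume. Specific activity is therefore A = rate / (OD × volume).

Some activity appears without any promoter, so subtract the corresponding value, B, from a promoterless control. Dividing one corrected activity by the other gives the effect of losing LitR:

F = (A of the double mutant − B) / (A of the sypQ mutant − B).

This ratio belongs to the background in which it is measured. Trouble arises when it is carried over to normal biofilms: under these conditions, losing LitR about doubles the reading without sypQ but barely raises it with the locus intact. Such a claim would require both backgrounds, with the biofilm cells recovered and lysed.

Your question, however, concerns polysaccharide-deficient cells, so the ratio is never carried anywhere. Grow replicate cultures of your two strains, assay ordinary aliquots and report F as the effect in cells lacking sypQ.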